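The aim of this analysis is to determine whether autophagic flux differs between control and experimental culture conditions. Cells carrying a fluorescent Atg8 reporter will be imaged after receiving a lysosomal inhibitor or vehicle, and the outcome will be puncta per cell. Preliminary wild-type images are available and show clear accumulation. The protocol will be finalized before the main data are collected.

Counts under inhibitor combine baseline puncta, autophagic structures spared from degradation, and any aggregates or other membranes labeled because of the drug. The last two can both grow with exposure, and wild-type counts cannot separate them.

We will therefore pilot several exposures in wild type and a matched mutant that carries the reporter but forms no autophagosomes. For each strain, condition and time, Δ will equal the inhibitor mean minus the vehicle mean.

The lower bound will be the first time with verified lysosomal impairment and reproducibly positive wild-type Δ. The upper bound will be the onset of nonzero mutant Δ, or any earlier saturation or deterioration. Incomplete inhibition will not justify exceeding it. One intervening time will serve all conditions, provided the confidence interval for mutant Δ at that time excludes consequential effects. Otherwise, we will revise the dose or inhibitor.

Each experiment will contribute log2(inhibitor mean/vehicle mean), reported with Δ and both means. These estimates will be relative and cannot reveal whether the inhibitor itself stimulates autophagy.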